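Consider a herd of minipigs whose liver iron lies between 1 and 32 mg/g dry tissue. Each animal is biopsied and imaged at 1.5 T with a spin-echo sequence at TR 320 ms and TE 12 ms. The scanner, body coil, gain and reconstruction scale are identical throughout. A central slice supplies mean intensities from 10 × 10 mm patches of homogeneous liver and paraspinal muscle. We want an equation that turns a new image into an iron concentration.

Write the measured liver signal as S = gL and the muscle signal as M = gU, where g is scanner scaling and L and U are the unscaled signals. At a given iron level, let these have small, independent fractional standard deviations c_g, c_L and c_U.

The squared fractional scatter of S is approximately c_L² + c_g².

In S/M = L/U, scaling cancels, giving approximately c_L² + c_U².

Division therefore trades scanner variation for muscle variation, and pays only when c_g exceeds c_U. Fixed settings make c_g small, so start with S alone. Short TR may also enlarge c_U because muscle recovers slowly, although that explanation is untested.

Iron speeds transverse relaxation, so S falls along a flattening curve. An empirical description is ln(iron) = a + b × S, with b negative. Fit it by Passing–Bablok regression and predict exp(a + b × S).

Independence is an assumption, and experimental support is sparse. Fit S/M likewise and compare errors in animals withheld from fitting. If g later changes, the raw calibration no longer holds.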